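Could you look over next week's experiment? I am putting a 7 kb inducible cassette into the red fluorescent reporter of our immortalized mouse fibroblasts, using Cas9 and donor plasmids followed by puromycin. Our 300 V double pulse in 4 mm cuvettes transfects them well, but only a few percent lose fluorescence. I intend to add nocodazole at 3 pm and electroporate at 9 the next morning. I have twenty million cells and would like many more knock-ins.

Please change the voltage before you run this. Fibroblasts held overnight in nocodazole tolerate electroporation poorly, and your regular pulse could destroy most of the batch. I would pilot two routes.

For the pretreatment route, add 0.7 µg/ml at 6 pm. That gives 15 hours, which is easier on the cells than your planned 18. Load about two million cells and 20 µg plasmid in 250 µl Opti-MEM, using ethanol-washed DNA near 2 µg/µl to help survival. Begin at 250 V, with two square pulses of 10 ms separated by 10 seconds. You can expect the large majority to live.

Bracket that with 225 and 300 V, and seed the same number of arrested cells without pulsing. The following day, divide each pulsed live count by the unpulsed live count to get survival. Measure transfection too, and select the voltage that leaves the greatest number of live transfected cells.

Even then, pretreatment will probably help knock-in only a little. I would put more hope in the second route, which can increase apparent knock-in roughly fourfold. Harvest untreated cells and include 7 µl of 2.5 mg/ml nocodazole in the 250 µl cuvette mixture. The resulting 70 µg/ml is meant to be that high, as around half that dose is unlikely to help. Start with your normal 300 V, plate without drug, and replace the medium 15–18 hours later.

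Give another cuvette 7 µl of DMSO alone. The benefit rests on one reporter line and is inconsistent between labs, so see it in your own cells before spending the rest.

Select as usual and read fluorescence at about ten days. Finish with PCR and sequencing across both junctions. Large deletions can also turn cells dark, and puromycin resistance does not prove on-target insertion.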